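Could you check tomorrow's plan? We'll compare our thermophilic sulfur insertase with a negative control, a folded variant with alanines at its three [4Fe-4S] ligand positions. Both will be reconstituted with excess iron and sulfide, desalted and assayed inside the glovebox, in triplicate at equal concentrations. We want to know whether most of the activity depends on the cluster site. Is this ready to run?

Oxygen damage is the obvious concern, but your glovebox covers that.

I paused over a mutant serving as zero under generous conditions, since these can turn a little surviving function into a large signal. An overexpressed "uncoupled" adrenaline receptor still triggers sizeable calcium responses, probably because abundance and amplification compensate for its defect.

For that to happen here, there must be a partial site to rescue. With just one cysteine replaced, reconstitution probably refills what remains, giving nearly normal absorbance and about two-thirds activity, and hiding a defect visible in freshly purified protein. That design would call for spectra before and after reconstitution, plus double and triple substitutions.

Your control already lacks all three ligands, which leaves this enzyme almost inactive. It is the appropriate baseline for your question, so run the comparison as written.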